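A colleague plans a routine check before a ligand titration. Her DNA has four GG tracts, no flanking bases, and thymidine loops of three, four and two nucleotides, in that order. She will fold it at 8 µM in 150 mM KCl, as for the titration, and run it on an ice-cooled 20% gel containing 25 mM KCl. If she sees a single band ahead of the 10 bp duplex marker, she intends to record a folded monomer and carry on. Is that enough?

Her plan is sound. The deciding detail is that the band would lie ahead of the 10 bp marker, well in front of unfolded DNA. This loop arrangement forms a one-stranded basket, and that is where the basket runs under her conditions.

Position fails as a guide in a different part of the gel, at about 15 to 20 bp. There, just behind unfolded strands, multimers overlap with monomer-forming DNAs that have a two-nucleotide central loop between outer loops of three, or three and four. A band in that region calls for evidence such as imino exchange in D2O before its strands are counted. Her DNA has the same loop lengths as some of those molecules, but its central loop has four nucleotides and its band would be far from the overlap.

The titration uses the same DNA and potassium concentrations as the folding step, so the gel checks the preparation she cares about. On seeing the single fast band, she should record a folded monomer and start the titration.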